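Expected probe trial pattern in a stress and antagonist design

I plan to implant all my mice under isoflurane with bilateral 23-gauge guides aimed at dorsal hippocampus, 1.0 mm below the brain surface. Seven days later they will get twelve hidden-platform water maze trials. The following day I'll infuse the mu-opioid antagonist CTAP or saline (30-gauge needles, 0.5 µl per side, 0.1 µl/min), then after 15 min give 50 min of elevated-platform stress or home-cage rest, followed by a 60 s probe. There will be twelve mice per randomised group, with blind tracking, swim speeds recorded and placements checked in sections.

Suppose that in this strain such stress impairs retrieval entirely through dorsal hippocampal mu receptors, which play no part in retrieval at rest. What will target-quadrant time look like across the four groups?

Guides ending 1.0 mm below the brain surface will injure some overlying cortex, and the needles will leave fine hippocampal tracks. Could that spoil learning? It would take substantial bilateral damage to leave the mice with no spatial memory to retrieve, and these small tracks, with a week of recovery, are unlikely to do that. Every group also has the same surgery and infusion, so any modest cost is shared and cannot create a difference that depends on stress and drug.

Training finishes before treatment, so the groups should start with similar memories. On your premise, an effective dose of CTAP blocks the only route by which stress impairs retrieval and does nothing at rest.

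Expect a stress-by-drug interaction with one low group. Saline-rest, CTAP-rest and CTAP-stress mice should all spend similar amounts of time in the target quadrant, clearly above the chance level of 15 s (perhaps 22 to 30 s, as a rough guide). Only the saline-stress mice should fall towards chance.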